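A clear halo on milk agar is easily misread as proof that a Pseudomonas colony can feed itself on milk protein. The halo mainly reflects one secreted enzyme, while growth requires another as well. Some mutants make perfect halos and still depend on their neighbours.

RNA can give similar false comfort in the parasite Leishmania. A deleted gene, once put back, may be transcribed inside the sand fly without yielding detectable protein or restoring development. Nobody knows why, but the transcript clearly cannot certify that the construct works there.

In each case, evidence that one requirement is met gets extended to others that were never examined.

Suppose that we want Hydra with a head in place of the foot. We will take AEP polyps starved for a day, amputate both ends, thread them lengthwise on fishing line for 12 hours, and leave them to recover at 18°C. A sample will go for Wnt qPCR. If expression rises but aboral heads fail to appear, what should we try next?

Like the halo and the parasite's RNA, the qPCR vouches for a single stage, and stays positive if a later one is blocked. Reading it as near success would send us through thicker lines and longer wounds while other obstacles remained.

The analogies cannot identify those obstacles, but two are known in Hydra. One is strain. Basel, 105 and AEP all upregulate Wnt genes, yet only the first two make ectopic heads after transverse wounding. AEP probably fails after lengthwise wounding too, though that is an extrapolation. The other is the regenerating oral end, which suppresses aboral heads, probably by recovering its inhibitory ability first.

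Change both things. Use Basel, remove head and foot, thread for 12 hours, and then amputate the oral half. Include transversely impaled Basel lacking head and foot as a positive control, and count ectopic tentacles four days after injury.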